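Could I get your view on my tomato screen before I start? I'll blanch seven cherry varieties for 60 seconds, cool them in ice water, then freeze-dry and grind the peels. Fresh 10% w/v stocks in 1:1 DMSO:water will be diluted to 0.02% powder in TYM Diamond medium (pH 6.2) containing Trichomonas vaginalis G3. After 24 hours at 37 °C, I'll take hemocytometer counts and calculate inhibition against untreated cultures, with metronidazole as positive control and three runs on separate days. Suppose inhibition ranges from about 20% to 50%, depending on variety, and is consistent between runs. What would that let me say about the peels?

I'll start with the solvent, since the comparison is against untreated cultures. Going from a 10% stock to 0.02% powder is a 500-fold dilution, so the 50% DMSO becomes 0.1%. I would expect appreciable effects on Trichomonas growth to need something around a percent or more, roughly ten times that level. Every variety also brings the same amount of solvent, so DMSO alone could not produce a consistent spread from 20% to 50%. A matched vehicle tube is a cheap addition, but I would expect it to look like the untreated one.

Next I wonder whether the powder could lower counts in some trivial way. The final concentration is 200 μg/mL, so its organic acids should be far too dilute to shift the pH of a rich, buffered medium enough to cut growth by a fifth. Insoluble fragments will be present, but they are sparse at this dose and easy to tell from motile trophozoites in a hemocytometer.

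Then I consider what the count measures. Fewer parasites at 24 hours could mean slower division, some killing, or both. These organisms double several times in a day, so even 50% inhibition amounts to just one lost doubling. That limits what I could say about mechanism, while leaving the inhibition itself real.

I think you could say that these blanched, freeze-dried peels contain material that moderately inhibits growth of T. vaginalis G3 in vitro, by about 20% to 50% at 200 μg/mL, and that activity differs among the varieties as you sampled and prepared them. The screen would not identify the active compounds or establish selectivity or therapeutic value. I would go ahead as planned, then take the strongest peels into dose-response and host-cell toxicity tests.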